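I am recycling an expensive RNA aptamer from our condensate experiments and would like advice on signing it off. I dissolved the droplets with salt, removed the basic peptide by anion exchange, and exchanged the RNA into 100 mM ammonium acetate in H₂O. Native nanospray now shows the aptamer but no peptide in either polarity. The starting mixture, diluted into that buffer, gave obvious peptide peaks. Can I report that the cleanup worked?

Establish your detection limit by adding known amounts of peptide to portions of the recovered aptamer. That turns an empty stretch of spectrum into a statement about how much could remain.

A missing peptide would need a different investigation if you were spraying from D₂O, as often happens with NMR leftovers. That solvent can remove peptide peaks from negative-ion spectra, apparently through sodium adduction, while RNA stays visible. Your buffer is made in H₂O, so that cause is absent and no solvent comparison is needed. The ordinary purity check will do.

First, decide how much residual peptide your next experiment can tolerate. Prepare additions below, at and above that level, keeping the aptamer and buffer concentrations unchanged. Use low-binding tubes, because dilute basic peptides readily stick to surfaces.

Second, run a buffer blank, the untouched product and then the spiked portions from lowest to highest. Use fresh emitters of one size, and keep the settings and acquisition time consistent. Collect both polarities as you did before.

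Third, inspect the charge states you saw in the starting mixture. Look also at the mass of aptamer plus peptide, since a small residue may be entirely bound. Take the lowest addition that repeatedly gives a peak at least three times the noise as your practical detection limit.

Finally, confirm the aptamer's intact mass and measure its recovery by absorbance at 260 nm. Avoid calculating a molar ratio from peptide and RNA peak heights, because the two ionise differently.

If the addition at your tolerance level is plainly visible and the untouched product shows neither free nor bound peptide, report that the cleanup worked, with peptide below the limit you measured. If that addition is invisible, use a more sensitive assay, such as targeted LC-MS, before releasing the batch.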